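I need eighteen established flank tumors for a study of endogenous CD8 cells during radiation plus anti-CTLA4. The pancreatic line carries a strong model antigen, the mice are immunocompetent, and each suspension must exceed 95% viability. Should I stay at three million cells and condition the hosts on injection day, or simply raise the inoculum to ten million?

Dead inoculum shouldn't be a problem with that viability threshold.

I'm really choosing between easing the resistance to a graft and trying to outnumber it. A defence that expands on meeting its target is hard to outnumber. Ten million antigenic cells could still be slowed or rejected by CD8 cells, leaving holes in my cohort. A temporary reprieve tackles that directly, and still permits a later response, probably because the growing tumor continues to provide antigen.

I'll condition the hosts with one intraperitoneal dose of depleting anti-CD8, 200 µg each, or 3.6 mg plus excess. That can get all the tumors established. Around week three I expect recovered blood counts and a large CD8 infiltrate positive for exhaustion markers, and I'll confirm recovery before treating.

The price could be lost cures, since even brief blockade at implantation can defeat this combination. My three-week start is untested, so I'll add undepleted mice on identical therapy and compare responses and CD103 on tumor-specific CD8 cells.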